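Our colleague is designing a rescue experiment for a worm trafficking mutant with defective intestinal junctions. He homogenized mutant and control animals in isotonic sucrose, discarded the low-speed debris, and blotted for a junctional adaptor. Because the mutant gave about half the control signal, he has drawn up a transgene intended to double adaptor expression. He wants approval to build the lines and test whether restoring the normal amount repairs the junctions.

Approval should wait until the shortage is established. Sucrose does not dissolve membranes, so his discarded material may hold a large part of the adaptor, and a different part in each strain. If the mutant already has a normal amount, the transgene would cause overexpression, and neither success nor failure would answer his question.

The expression target must come from intact worms boiled in SDS sample buffer and loaded with no clearing step. To explain his original blot, he should also split fresh homogenates with the same spin, suspend each pellet in a volume equal to its supernatant, and run equal volumes beside saved input. For each strain, p is the pellet signal divided by the combined pellet and supernatant signals.

If his loading control divides similarly in both strains, the mutant-to-control supernatant ratio should equal the total ratio multiplied by (1 − p_mutant)/(1 − p_control). That last factor alone can reach about one half.

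A reduced total would justify a transgene sized to the true deficit. A change in p alone calls for localization experiments.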